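This entry is for producing itch without widespread axon-reflex flare in human skin, for example to obtain flare-negative perfusion images. Cowhage is nearly flare-free on spicules, but not when injected. In healthy adult forearm skin, spicules dilate vessels over roughly 1 cm², whereas injected extract flares over about ten times that area and hurts more often. Chloroquine also flares widely when injected.

Widespread flare depends on mechano-insensitive C-fibres, and injected cowhage probably causes it by recruiting some of them. One possible reason that route matters is that injection reaches deeper endings than spicules do. Alternatively, it may spread more active material over more endings, regardless of depth.

For injected itch, use β-alanine or BAM8-22. Each causes mild itch in about four out of five people without widespread flare. Expect mild pain in about two thirds, and allow for a small local erythema with BAM8-22.

One workable recipe is β-alanine at 8.9 mg/mL (100 mM) or BAM8-22 at 0.04 mg/mL (about 20 µM), in sterile synthetic interstitial fluid at pH 7.4. Inject 50 µL intracutaneously at separate volar forearm sites, 10 minutes apart. Collect separate 0–10 itch and pain ratings every 10 seconds for 6 minutes.

One way to measure flare is to scan a 4.5 × 4.8 cm field by laser Doppler from 30 cm, at baseline and at 1.5 and 3.5 minutes. About 1 cm² of raised perfusion can serve as a starting threshold for widespread flare, though local responses can slightly exceed it. Include a vehicle site to show what the injection alone does, and a histamine site to confirm that your imaging detects flare. Check each trial's scans and ratings before labelling it as itch without flare.

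These doses avoid widespread flare in healthy adult forearm skin over the first 3.5 minutes. If later times matter, add a later scan. For other doses, mixtures, body sites, age groups or diseased skin, image a few volunteers before committing to a full series.

Cowhage remains a good choice when no injection is needed, since spicules itch about as reliably as the injected extract. Spicule delivery also keeps vasodilation local with β-alanine and BAM8-22. One way is to soak inactivated spicules in 89 mg/mL β-alanine or 4 mg/mL BAM8-22 and apply about 30 per site. By default, inject β-alanine or BAM8-22, and apply cowhage only on spicules.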